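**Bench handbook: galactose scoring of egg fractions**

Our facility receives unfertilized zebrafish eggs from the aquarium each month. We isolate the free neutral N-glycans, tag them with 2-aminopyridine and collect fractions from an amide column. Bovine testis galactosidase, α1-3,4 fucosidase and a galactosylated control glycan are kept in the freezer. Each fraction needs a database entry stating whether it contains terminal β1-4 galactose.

1. Never enter "absent" just because nothing moved. These glycans can end in a Galβ1-4Gal cap, which resists bovine galactosidase and shields the antenna from fucosidase. Our control only tests galactose on GlcNAc.
2. Obtain compositions by LC-MS, since resistant sugars still contribute mass. With one core GlcNAc, Hex5HexNAc3dHex2 fits two Lewis x antennae. Flag additional hexoses, remembering that mannose or branching could explain them.
3. Digest with a β1-4-specific galactosidase beside inactive-enzyme controls, because the bovine enzyme also cuts β1-3. Trust negatives only after testing the enzyme on known Galβ1-4Gal.
4. Give resistant peaks fucosidase, then galactosidase. Losses of 146 and then 162 Da support uncapped antennae.
5. Fragment the survivors and partial products. Hex2HexNAc1dHex1 supports a cap without proving linkage.
6. Apply a cap-validated enzyme, fucosidase and galactosidase in that order, checking each loss, because the cap must come off first. Otherwise, use authentic standards or methylation analysis and NMR.
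7. Enter "present" for demonstrated terminal β1-4 galactose, "absent" when it is positively excluded for every peak, and "resistant, unresolved" otherwise.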